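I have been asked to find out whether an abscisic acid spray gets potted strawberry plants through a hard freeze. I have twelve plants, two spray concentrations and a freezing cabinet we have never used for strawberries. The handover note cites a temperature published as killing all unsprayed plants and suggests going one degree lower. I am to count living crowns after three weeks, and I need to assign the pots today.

The usual layout would spray nearly everything and leave one control, but that treats zero unsprayed survival as known. If half can survive our cabinet anyway, I could easily get a dead control and several apparently rescued plants from a useless spray.

I need the number of unsprayed plants behind that temperature. With n deaths out of n, the one-sided 95% ceiling on survival is 1 − 0.05^(1/n), so a single plant would leave it at 95%. Going a degree colder verifies nothing.

Until we have our own untreated runs, I will assume some controls live. Each group needs about 16p(1 − p)/d² + 2/d plants, where p is average survival and d is the difference. For 90% against 40%, that is nineteen, well beyond my supply.

So I will drop one concentration, randomize six to spray and six to control, and warn that only a dramatic effect will show. I will compare them by Fisher's exact test and report both counts. I will also score internal crown browning in both groups, since fresh leaves can hide injury.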